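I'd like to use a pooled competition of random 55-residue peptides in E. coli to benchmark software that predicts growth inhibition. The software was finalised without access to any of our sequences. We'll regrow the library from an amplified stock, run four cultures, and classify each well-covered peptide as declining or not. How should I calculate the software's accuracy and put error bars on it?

Most people would first worry about test data leaking into training, but the software has never seen your sequences.

I would look instead at whether the test items are separate challenges, given that they come from a stock that has been multiplied. When a test repeats one question in slightly different forms, a single right or wrong answer is marked many times, and the score looks more certain than it is.

Mutation during growth can turn one of your peptides into a large family of near matches, with good coverage in all four cultures. Its members will probably share both a prediction and an outcome. Getting that family right would flatter the software, while getting it wrong could make you discard a useful tool.

Score it once per family. Before looking at predictions, calculate distances between all peptides, including flanks, using edit distance if lengths vary. Cluster by single linkage at several cutoffs and choose one from the stretch where the groups stay the same. Keep each family's most precisely measured member, meaning the highest 1/SE² for fitness. Calculate accuracy and its interval from those representatives, and state how many sequences and how many families you had.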